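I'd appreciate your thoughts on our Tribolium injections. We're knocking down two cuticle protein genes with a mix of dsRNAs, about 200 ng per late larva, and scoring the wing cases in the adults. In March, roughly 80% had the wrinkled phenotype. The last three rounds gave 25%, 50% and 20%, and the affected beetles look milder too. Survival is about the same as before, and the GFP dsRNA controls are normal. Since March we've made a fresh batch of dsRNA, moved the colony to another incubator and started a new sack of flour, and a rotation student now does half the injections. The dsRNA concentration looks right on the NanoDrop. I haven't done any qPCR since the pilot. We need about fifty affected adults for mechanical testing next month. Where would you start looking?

I'd start with the new dsRNA. The NanoDrop also counts free nucleotides and single strands, so you could be injecting much less duplex than you think.

- Run each dsRNA on a gel, beside March material if any remains. If the band is weak or smeared, remake it from a sequence-verified template and reanneal.
- Split your existing scores by injector. If the student's are worse, add dye to spot leakage and check that you both pick the same larval stage.
- Put a thermometer in the incubator, since a shift changes the time between injection and pupation. Flour is my last suspect.

Next round, cross old or remade dsRNA and the current batch with both injectors, about 20 larvae each, and qPCR both genes in pupae. For fifty affected adults, inject around 150 soon, using gel-checked material at 400 ng with matched GFP controls.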